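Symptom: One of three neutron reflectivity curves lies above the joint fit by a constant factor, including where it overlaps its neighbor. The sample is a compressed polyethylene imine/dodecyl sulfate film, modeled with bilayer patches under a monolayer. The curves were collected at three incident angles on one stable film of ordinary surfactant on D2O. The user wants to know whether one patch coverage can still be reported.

Keep one shared coverage. Structures beneath a monolayer can differ between films of different isotopic composition, which is when separate bilayer and polymer fractions need testing. These curves come from one film with one composition, so that cause is absent.

A constant offset points to normalization. Check the direct-beam run, attenuator correction and beam footprint for the affected angle. Set total reflection to unity, scale the segments to agree where they overlap, and refit them with a single structural model. Freeing coverage by angle would only disguise the scaling error.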